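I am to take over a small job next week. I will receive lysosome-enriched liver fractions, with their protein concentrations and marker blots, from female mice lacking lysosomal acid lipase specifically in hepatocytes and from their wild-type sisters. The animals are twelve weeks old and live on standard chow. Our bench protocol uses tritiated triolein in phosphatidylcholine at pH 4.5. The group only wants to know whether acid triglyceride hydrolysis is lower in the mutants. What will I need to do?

First I should consider whether our emulsion suits these animals. With phosphatidylcholine (PC) as the sole emulsifier, liver fractions from mice with no lysosomal acid lipase anywhere can look almost normal. So can fractions from hepatocyte-specific knockouts fed a high-fat diet with excess vitamin A. For either group, I would add phosphatidylinositol to bring out the deficiency.

Mine are hepatocyte-specific knockouts eating chow. In such mice, the loss shows on PC alone, at roughly 40% below wild type. I am only being asked whether activity is lower, so the bench protocol will do as written.

1. I will dry down enough lipid to give 300 µM triolein, 10 µCi/ml tritiated triolein and 45 µM PC in the substrate mixture. One batch will serve both genotypes.
2. I will sonicate the lipids into 100 mM sodium acetate, pH 4.5, and then add fatty-acid-free albumin to 5%.
3. I will bring each fraction to 50 µg of protein in 100 µl. The usual blanks will get 100 µl of sample buffer.
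4. Each tube will receive 100 µl of substrate and spend an hour at 37 °C.
5. I will extract the released fatty acid and measure it by scintillation counting, along with an aliquot of substrate to convert counts into amounts.
6. After subtracting the blank and allowing for the portion of extract counted, I will express each rate as nanomoles of fatty acid per hour per milligram of protein.
7. I will average replicate tubes so that each mouse supplies one value, then calculate the difference between genotypes and its confidence interval.

If the mutants come out lower, I will report reduced acid triglyceride hydrolysis in their fractions. I can book the counter and make up the ordinary PC substrate.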